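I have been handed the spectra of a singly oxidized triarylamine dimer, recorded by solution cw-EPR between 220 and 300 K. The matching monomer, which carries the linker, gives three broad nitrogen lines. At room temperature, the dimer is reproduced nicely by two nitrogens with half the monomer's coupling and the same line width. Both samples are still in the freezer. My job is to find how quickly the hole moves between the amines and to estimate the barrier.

That neat fit proves neither fast exchange nor negligible protons. Hopping averages unresolved proton couplings, narrowing their contribution by up to √2, while finite hopping adds broadening. These effects could cancel, and a nitrogen-only exchange model could fail or overestimate the rate.

I therefore need frozen-solution ¹H ENDOR of both compounds. If the spectra match, I can transfer the monomer's couplings. I will check DFT values by simulating the ENDOR, rescaling the core and linker spin populations if necessary. The largest isotropic proton couplings then join nitrogen in the exchange model, with each nucleus coupling only while the hole occupies its site.

At every temperature, I must refit the monomer's residual width using that model with negligible exchange, or I will count the protons twice. Then I will fix those widths and fit only k, taking uncertainties from a 5% rise in root-mean-square deviation.

Before Eyring analysis, I need near-infrared evidence of localization and a similarly sized delocalized dimer to flag slow tumbling. Evidence for this approach is thin, so I will also fit without protons and compare.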